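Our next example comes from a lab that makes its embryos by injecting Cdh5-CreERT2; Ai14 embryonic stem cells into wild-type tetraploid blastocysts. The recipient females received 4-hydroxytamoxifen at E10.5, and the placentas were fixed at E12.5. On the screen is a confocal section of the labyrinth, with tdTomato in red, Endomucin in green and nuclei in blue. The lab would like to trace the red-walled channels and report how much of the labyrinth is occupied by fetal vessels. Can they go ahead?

They can, and to see why, ask which cells are able to turn red.

In a conceptus produced by mating, trophoblast carries the same alleles as the embryo. A pulse on this schedule then marks most fetal endothelium and around 70% of hematopoietic progenitors, but also sinusoidal giant cells and the first syncytial layer, the one positive for MCT1. The second layer, positive for MCT4, stays dark. Trophoblast expression of Cdh5 is the likely reason. You get red around maternal blood as well as fetal blood, and tracing every red channel inflates the vascular area.

Now recall how these embryos were made. The tetraploid host supplies the trophoblast, and that host is wild type. The stem cells supply the embryo and the allantoic mesoderm, which builds the fetal vessels of the placenta. So this trophoblast has neither the recombinase nor the reporter. Whatever genes it expresses, it cannot make tdTomato, and a red-walled channel is a fetal vessel.

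The ordinary procedure will do. First, sample fields systematically across the labyrinth, keeping the imaging settings fixed. Second, set the red threshold against a reporter-negative section. Third, trace each red-walled vessel together with its lumen. Round red cells inside are blood cells, so do not score them as additional vessels. Fourth, use the Endomucin channel to pick up vessels that escaped recombination, as you would with any inducible driver. Fifth, divide the summed vessel area by the labyrinth area sampled. Finally, calculate one value for each placenta, since fields from the same placenta are not independent replicates.

There is no need for extra stains to separate labeled trophoblast from endothelium here. The lab can report the result as its fetal vascular fraction.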